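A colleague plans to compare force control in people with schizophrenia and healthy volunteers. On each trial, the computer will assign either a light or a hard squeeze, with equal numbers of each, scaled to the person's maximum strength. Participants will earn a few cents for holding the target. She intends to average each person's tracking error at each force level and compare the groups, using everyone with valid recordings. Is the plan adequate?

It is. Grip averages can mislead when participants select their effort, because in some samples patients are about three times likelier than controls to select hard every time. Labs differ on that, so choice studies should count such people and check their results with and without them.

Here the computer sets the effort, and everyone performs the same mix of squeezes. No such subgroup can form. She should proceed with all valid recordings and report the group difference in tracking error at each force level, with confidence intervals.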